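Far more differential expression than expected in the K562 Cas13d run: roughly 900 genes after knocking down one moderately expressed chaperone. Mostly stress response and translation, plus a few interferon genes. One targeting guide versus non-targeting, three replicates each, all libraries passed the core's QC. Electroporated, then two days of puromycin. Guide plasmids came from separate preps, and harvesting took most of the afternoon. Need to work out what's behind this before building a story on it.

My best bet is Cas13d collateral cleavage, which fits the stress and translation signature, but guide, prep and possibly harvest time are confounded. I'd check in this order:

1. Collateral activity can pass library QC. I'll inspect the original total RNA traces for extra peaks in targeting samples, and check whether mitochondrial transcripts look relatively spared. If so, I need less enzyme or a higher-fidelity variant. Clean traces won't exclude it, since an ortholog such as DjCas13d can disturb mRNAs while leaving rRNA intact, so I'll also check for guide-dependent loss of an untargeted fluorescent reporter.
2. Prep differences could explain the interferon genes and alter puromycin survival. I'll compare viability and Cas13d reads, remake both plasmids endotoxin-free together, and allow 24 to 48 hours of recovery after selection.
3. Harvest delay matters if the groups were collected sequentially. I'll compare collection order with PCA, FOS and EGR1, then alternate groups and lyse promptly next time.
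4. Guide off-targets or real chaperone biology remain. Independent guides should separate these, and a focused HSF1 or unfolded protein response would favor biology.

Before sequencing again, I'll run qPCR on ten changed genes using two new guides, two non-targeting guides and a guide against a similarly expressed, dispensable transcript. If that last control reproduces the signature, it points to collateral activity. I'll only build the story if CRISPRi reproduces it, since several Cas13d guides can share the same artifact.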